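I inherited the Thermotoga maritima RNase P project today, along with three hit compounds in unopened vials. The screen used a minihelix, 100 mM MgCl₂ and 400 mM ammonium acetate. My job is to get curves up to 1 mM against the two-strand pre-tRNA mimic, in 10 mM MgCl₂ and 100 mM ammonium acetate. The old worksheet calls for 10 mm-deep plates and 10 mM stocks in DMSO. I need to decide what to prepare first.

That top dose means 100 × 1 / 10 = 10% DMSO. I can't assume this is harmless just because the enzyme is unchanged. Tolerance can shrink from 30% in the salty, magnesium-rich minihelix reaction to roughly 2% in my conditions, and vehicle normalization would mask the damage.

The vials stay shut while I compare initial rates from zero to 10% DMSO using my actual substrate and buffer. If cleavage slows as I expect, I'll try PEG 200 stocks, checking that the compounds dissolve and that 10% PEG preserves the solvent-free rate.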